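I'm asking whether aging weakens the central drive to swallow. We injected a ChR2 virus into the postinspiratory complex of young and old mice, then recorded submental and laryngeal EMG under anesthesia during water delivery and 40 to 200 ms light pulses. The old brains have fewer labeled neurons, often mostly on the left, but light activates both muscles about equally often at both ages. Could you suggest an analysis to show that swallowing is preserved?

The thin, left-heavy labeling in your old mice is what needs attention. Such expression can produce bursts in both muscles that lack swallow coordination, so equal response rates may conceal unequal swallowing.

Rescore with age concealed. Calculate lag as the laryngeal peak time minus the submental peak time, confirming that water swallows give positive values. Within each animal and pattern, fit burst duration against pulse duration.

Accept responses as swallows if they have a positive lag, outlive short pulses, and keep a steady duration, even when they are small. If both muscles burst but the larynx peaks first, and the activity is confined to the light and stretches with it, record an atypical mixed response. Tabulate predominantly laryngeal responses and failures as two further classes.

Next, obtain blinded left and right cell counts, list atypical animals separately, and compare ages where expression overlaps. Without overlap, you cannot separate age from transfection. The reversed pattern is only tentatively tied to expression, so check whether poorly transfected young mice show it too.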